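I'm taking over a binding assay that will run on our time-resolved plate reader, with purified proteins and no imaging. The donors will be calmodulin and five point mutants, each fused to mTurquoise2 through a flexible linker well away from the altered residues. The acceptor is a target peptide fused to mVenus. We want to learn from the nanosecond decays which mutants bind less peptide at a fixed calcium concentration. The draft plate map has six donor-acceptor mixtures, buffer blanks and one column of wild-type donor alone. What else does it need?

Above all, it needs wells of each mutant donor without acceptor, on every plate. The draft treats wild type's unquenched lifetime as belonging to all six proteins. In cells, a GFP-tagged receptor with a remote point mutation can function normally and still differ from wild type in donor lifetime by as much as the FRET effect. Whether that carries over to purified calmodulin with a cyan tag is more than I can predict, and checking costs only a few wells.

The error could decide the result. If a mutant started at 4.2 ns and the peptide brought it to 3.9 ns, it would have about 7% FRET. Against a 3.9 ns wild-type reference I'd call it a nonbinder. A mutant with a short baseline would look like a better binder than it is.

First, I'll split each donor preparation between wells with and without acceptor, matching buffer, calcium, donor concentration and temperature, and read them in one run.

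Second, I'll compare the six baselines across replicate wells at identical settings. Sharing a reference becomes an option only if they differ by far less than the smallest FRET change I care about.

Third, I'll fit amplitude-weighted lifetimes and calculate E = 1 − τDA/τD, where τDA comes from a protein's mixture and τD from that protein alone. If I fit whole decays, each mixture gets its own donor's decay as the reference. I'll compare efficiencies across mutants and leave raw lifetimes out of the ranking. A negative value would suggest a mismatch, but sensible values wouldn't prove a match.

Fourth, I'll scan the emission of any donor whose baseline differs. If its spectrum has moved, I'll correct any intensity ratios and reassess the Förster radius before estimating distances.

I'm redrawing the map with six donor-only groups beside the six mixtures.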